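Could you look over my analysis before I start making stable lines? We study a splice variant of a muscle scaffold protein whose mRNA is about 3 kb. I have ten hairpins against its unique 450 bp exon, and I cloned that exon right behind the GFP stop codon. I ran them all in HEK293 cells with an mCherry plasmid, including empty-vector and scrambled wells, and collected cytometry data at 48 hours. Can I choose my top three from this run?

Yes, provided the controls behaved. I would ask for new constructs if you had put the entire 3 kb message behind GFP, because inserts that long can hide good knockdown, particularly at sites remote from the junction. The remedy would be individual reporters carrying around 400–650 bp each. What counts is the length you cloned, however, and your 450 bp exon is already that size. Go ahead with the ordinary analysis.

1. Apply the same gates to all wells. Obtain a green value, G, and an mCherry value, R, by multiplying percent positive by the geometric mean intensity of those cells.
2. Take G₀ and R₀ from your empty-vector wells, and compute percent knockdown as 100 × [1 − (G/G₀)/(R/R₀)].
3. Make sure the scrambled hairpin scores close to zero.
4. Pick the three strongest, ideally above roughly 75%, with R/R₀ close to one. A large mCherry shift suggests a nonspecific effect.
5. Measure the endogenous splice variant with those three before committing to stable lines, as the exon could fold differently within its full message.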